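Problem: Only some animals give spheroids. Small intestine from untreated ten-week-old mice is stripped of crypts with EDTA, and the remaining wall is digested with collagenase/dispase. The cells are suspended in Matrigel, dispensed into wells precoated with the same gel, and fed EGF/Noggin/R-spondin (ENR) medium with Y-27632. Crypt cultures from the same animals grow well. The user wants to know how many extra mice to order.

The cells were already suspended in gel when they reached the coating, so they never had the chance to settle and attach to its surface. Embedded this way, such digests can fail for most mice, even with Y-27632. Correct the seeding before ordering animals.

1. Set 150–200 µL Matrigel per well of a 24-well plate at 37°C.
2. Spread the washed cells over it in about 250 µL of liquid ENR.
3. Leave them to attach for one hour at 37°C in 5% CO2.
4. Gently draw off the liquid and loose material.
5. Overlay with 100–150 µL Matrigel, let it set, and add 500 µL ENR with 10 µM Y-27632.
6. Change to basal medium (Advanced DMEM/F12 with antimicrobials) after 48 hours, and feed on alternate days.

Clear cysts should appear around day six from most or all mice. Spreading may wake quiescent cells by mimicking injury, although this is unproven. Because the yield advantage rests on one laboratory's experience, divide a digest between this sandwich and your current format to confirm it.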